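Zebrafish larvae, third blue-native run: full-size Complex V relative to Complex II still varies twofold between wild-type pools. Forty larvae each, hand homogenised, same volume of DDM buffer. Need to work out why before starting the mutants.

My best bet is a varying ratio of DDM to protein. Forty larvae fixes neither the protein yield from hand homogenising nor the amount of yolk lipid soaking up detergent. Too little DDM extracts Complex V poorly, while too much may split it, and Complex II won't necessarily follow. Coomassie is another suspect, since the dye itself can detach F1 from Fo in some samples.

I'll check the existing blots first. More free F1 near 400 kDa in the low lanes would suggest breakage by dye or detergent, while material in the wells would suggest poor solubilisation. I also need to rule out saturated bands.

Next time I'll match stages, deyolk, homogenise on ice without detergent using a fixed stroke count, clear at 600 g and pellet mitochondria at 10,000 g, for 10 minutes each. After a BCA assay, I'll add DDM by protein mass at a fixed protein concentration, leave it for 15 minutes on ice and clear at 20,000 g for 20 minutes.

The deciding test is one homogenate from about 250 larvae, split into duplicates at 1, 2 and 4 g DDM per g protein. Varying detergent cannot exclude a dye effect, so I'll run each on both blue native and high-resolution clear native (no Coomassie, with 0.05% deoxycholate and 0.02% DDM in the cathode buffer). F1 seen only on blue native would implicate the dye. If duplicates agree and the ratio shifts with dose, I'll take the lowest dose giving full extraction, or try digitonin at 4 to 6 g/g if F1 persists without dye. If duplicates disagree, I'll look at transfer and detection. The mutants can start, using clear native for Complex V assembly, once three independent wild-type pools agree within roughly 20%.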